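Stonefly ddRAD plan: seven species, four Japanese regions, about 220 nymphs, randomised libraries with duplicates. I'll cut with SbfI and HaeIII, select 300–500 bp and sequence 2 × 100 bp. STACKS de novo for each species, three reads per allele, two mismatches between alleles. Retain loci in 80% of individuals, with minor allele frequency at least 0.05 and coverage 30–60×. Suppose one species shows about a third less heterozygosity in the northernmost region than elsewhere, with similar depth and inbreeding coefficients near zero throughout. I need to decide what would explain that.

I start with a northern nymph. Collection and transport may change its physiology, but it carries the same two alleles into the tube. What matters is whether both reach the final genotype.

Suppose I follow one heterozygous locus. At 30–60×, each allele should get roughly 15 to 30 reads, so the three-read minimum will rarely lose one. Alleles differing at more than two positions might be split, while similar paralogues might be merged. To create this pattern, though, those errors would have to remove a third of the heterozygosity in one region under shared settings. Splitting mainly penalises the most diverse populations, which would tend to shrink the gap. Substantial splitting or restriction-site dropout should also leave missing data or heterozygote deficits, and widespread merging should give heterozygote excess. Similar depth and inbreeding coefficients near zero make these poor explanations.

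The allele then has to pass the frequency filter. With roughly eight nymphs per species per region, a variant confined to the north needs about four copies to survive a pooled 0.05 cutoff, while southern variants can gather copies across three regions. This could exaggerate the gap, but even approaching a third would require a northern population with almost entirely private variation. That would be obvious as a deep genetic split. Recalculating heterozygosity over all callable sites without the cutoff is an easy check.

My reading is that the northern population really has less diversity, through drift at a smaller long-term effective size. Its nymphs come from roughly random mating within a reduced pool of alleles, which is why the inbreeding coefficient stays near zero. Founder effects during northward colonisation are the likeliest history, especially for a weak disperser. Northern alleles forming a subset of southern ones would support that, whereas many private alleles would favour a small, long-isolated population.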